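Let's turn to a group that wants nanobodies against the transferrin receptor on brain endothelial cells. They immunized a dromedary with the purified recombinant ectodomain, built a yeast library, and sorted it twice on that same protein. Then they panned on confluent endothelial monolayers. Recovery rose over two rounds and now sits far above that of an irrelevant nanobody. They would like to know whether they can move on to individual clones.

Yes, they can. You may remember that a monolayer offers yeast two things to hold, the cells and the extracellular matrix around them. That causes trouble when a library has been raised or sorted against tissue membranes, such as those from microvessels. Those preparations can carry matrix, so matrix binders may fill the pool, and an irrelevant control won't give them away. In that setting, you would subtract on the cells' own decellularized matrix in every round and compare cell recovery with matrix recovery.

But look at what this animal received. It was a purified recombinant protein, and the sorting used that protein too. Neither step supplied tissue matrix, so we have no reason to expect a pool rich in matrix binders. Spending a week on subtraction plates would buy very little.

So we read the rising recovery in the ordinary way, as enrichment for clones that recognize the receptor on cells. The group should pick colonies, sequence them, and express the unique nanobodies. Then come the usual checks, which are staining live cells and confirming that the signal depends on the receptor.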